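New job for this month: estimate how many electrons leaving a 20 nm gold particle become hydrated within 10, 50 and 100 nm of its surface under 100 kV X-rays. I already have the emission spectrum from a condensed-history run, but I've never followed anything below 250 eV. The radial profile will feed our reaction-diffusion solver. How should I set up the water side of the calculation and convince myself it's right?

Use a track-structure code such as Geant4-DNA, or TOPAS-nBio if you prefer parameter files. Launch your spectrum from the particle's surface, using a cosine angular distribution if you lack directions. Follow all secondaries to about 10 eV, then apply a thermalization displacement. Allow about 150 µm of water, and score hydration positions in 1 to 2 nm shells per emitted electron, tagging emitted electrons separately from their far more numerous secondaries.

Check energy balance, published ranges and a picosecond yield near 4.2 per 100 eV for fast electrons in plain water.

The 10 nm result will be least certain, so vary the thermalization model and try absorbing versus reflecting returning electrons. Include displacements based on liquid elastic cross sections with matching angular distributions, since amorphous ice values can carry electrons too far. Evidence is mixed, so check each model against photoinjection distances below 2.5 eV and radiolysis separations (7 to 8 nm RMS). If your spectrum also stops at 250 eV, rerun the gold with discrete low-energy models and Auger cascades, since the missing electrons stop closest.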